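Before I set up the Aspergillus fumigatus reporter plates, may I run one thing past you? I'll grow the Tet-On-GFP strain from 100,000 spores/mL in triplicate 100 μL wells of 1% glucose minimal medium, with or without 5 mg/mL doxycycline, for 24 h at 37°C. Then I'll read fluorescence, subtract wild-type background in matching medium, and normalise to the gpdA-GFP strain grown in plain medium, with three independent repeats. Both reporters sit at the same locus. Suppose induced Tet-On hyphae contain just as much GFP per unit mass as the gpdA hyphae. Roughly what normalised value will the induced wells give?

Do you really mean 5 mg/mL doxycycline? That is roughly 10 mM, and a hundred to a thousand times the usual inducing dose. At that level I'd expect substantially impaired growth, because doxycycline chelates metals and inhibits mitochondrial translation. Your gpdA reference grows without it, and subtracting wild-type background won't correct for missing biomass. The yellow medium may also absorb some excitation light.

Even with equal GFP per unit mass, the induced wells should therefore read well below 1, possibly near zero if germination stalls. If you meant 5 μg/mL, I'd expect about 1. Check the units, and grow the gpdA strain at the same doxycycline concentration with a biomass measurement.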